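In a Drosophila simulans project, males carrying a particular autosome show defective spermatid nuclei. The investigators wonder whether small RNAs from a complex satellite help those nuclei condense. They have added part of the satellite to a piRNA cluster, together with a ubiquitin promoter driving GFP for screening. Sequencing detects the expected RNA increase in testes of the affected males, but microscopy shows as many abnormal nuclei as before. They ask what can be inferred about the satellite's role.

Follow the RNA from its source to each measurement. The insert yields a quantity q of small RNAs, of which a fraction f is functional. If each functional unit improves condensation by s, the benefit is approximately q × f × s. Libraries establish that q is positive, and microscopy puts the product near zero. Concluding that s is zero requires knowing that f is appreciable, which neither more reads nor more nuclei can establish.

Now consider the source. A strong promoter sits in a normally heterochromatic cluster, where it might alter transcript production or routing and so lower f. This mechanism is conjectural, and the sparse evidence for interference may not carry across species. The procedure therefore tests it directly.

First, and most importantly, remove the whole GFP cassette. Cross a loxP-flanked version to Cre, collect GFP-negative chromosomes, and breed out Cre. Without loxP sites, edit or rebuild the allele. PCR must show that the satellite fragment survives and the cassette does not.

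Second, score parental, marked, and unmarked males on one background, sequencing each genotype because excision could also change q. Examine the host cluster's other RNAs, and use an unmarked empty insertion to control for disturbing them.

Third, bypass the construct by increasing output from the native satellite. Kipferl loss supplies such a test only if replicated small RNA sequencing confirms an increase in testes of these very males. Ovarian piRNAs and long transcripts are different quantities. Since other repeats also respond, the knockout is insufficient by itself.

Fourth, s may depend on an existing shortage. Test several affected haplotypes, comparing their RNA levels with healthy controls of equal satellite copy number.

If condensation improves only after excision and the native manipulation agrees, the marker probably hid the benefit. If unmarked males overexpress without improving, the negative conclusion covers that dose and haplotype alone.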